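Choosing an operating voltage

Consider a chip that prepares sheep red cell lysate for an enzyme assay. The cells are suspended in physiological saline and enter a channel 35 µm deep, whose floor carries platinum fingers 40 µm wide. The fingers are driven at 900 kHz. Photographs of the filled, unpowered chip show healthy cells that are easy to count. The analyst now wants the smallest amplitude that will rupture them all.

This threshold must be measured in a moving suspension. At rest, negative dielectrophoresis gathers cells over the weak-field middle of each finger, sheltering them from voltages that would lyse them if flow carried them across the edges. Pump steadily, apply a high amplitude and wait several transit times. Lysis is complete when cells keep entering, none accumulate and none emerge. Reduce the amplitude about 1 V per run until survivors exit, cooling between runs and staying well below 50 °C. Record the last successful setting at each speed, because faster flow requires more voltage.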